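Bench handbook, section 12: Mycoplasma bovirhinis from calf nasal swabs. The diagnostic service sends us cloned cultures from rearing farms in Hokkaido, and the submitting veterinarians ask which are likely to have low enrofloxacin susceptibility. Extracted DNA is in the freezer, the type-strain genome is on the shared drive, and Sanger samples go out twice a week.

1. Find parC′ in field genomes using tblastn with ParC (genetic code 4). Most Japanese isolates carry this divergent homolog, usually alongside parC.
2. Amplify and sequence gyrA, parC and parC′ with separate primers. Type-strain parC primers can give clean wild-type reads while missing about half of Ser80 mutants.
3. Predict low susceptibility for a GyrA Ser83 substitution plus a Ser80 substitution in either homolog (E. coli numbering), because GyrA alone discriminates poorly.
4. Check some calls against minimum inhibitory concentrations, because the role of parC′ rests on association.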